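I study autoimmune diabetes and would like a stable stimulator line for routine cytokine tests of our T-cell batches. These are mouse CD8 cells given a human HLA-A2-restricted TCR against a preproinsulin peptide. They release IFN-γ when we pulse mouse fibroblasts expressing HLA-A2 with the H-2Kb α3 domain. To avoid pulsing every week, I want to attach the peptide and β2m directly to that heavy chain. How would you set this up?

Use human β2m even though your fibroblasts are murine. Pairing this hybrid heavy chain with mouse β2m and a familiar groove modification, whether Y84A or the disulfide trap, risks a stimulator that elicits nothing. You would then discard healthy batches.

Place your peptide directly behind the human β2m leader. Follow it with a 15-residue glycine-serine linker free of cysteine, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored hybrid. Leave mature position 84 as tyrosine and introduce H74L. These choices are supported only as a package, on limited tumor-cell evidence, so your peptide and fibroblasts need their own validation.

Prepare an irrelevant-peptide line in parallel and confirm surface human β2m on both. Test them with a batch that responds to pulsed fibroblasts that day, measuring IFN-γ from undiluted supernatant downward. Should the new line fail, test β2m origin and groove changes individually.

Adopt it once the response is peptide-specific. Keep occasional peptide titrations, because abundant tethered antigen could conceal a loss of sensitivity.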